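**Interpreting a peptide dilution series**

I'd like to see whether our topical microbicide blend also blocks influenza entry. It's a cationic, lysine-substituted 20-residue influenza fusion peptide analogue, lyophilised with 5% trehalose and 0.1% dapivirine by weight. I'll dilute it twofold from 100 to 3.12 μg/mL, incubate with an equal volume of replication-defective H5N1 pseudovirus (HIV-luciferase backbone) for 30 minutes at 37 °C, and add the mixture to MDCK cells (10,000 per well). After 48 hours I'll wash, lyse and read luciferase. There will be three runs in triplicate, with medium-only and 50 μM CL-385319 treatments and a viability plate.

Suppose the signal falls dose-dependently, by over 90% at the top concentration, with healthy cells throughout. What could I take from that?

The detail that matters is the dapivirine. It is a potent HIV-1 reverse transcriptase inhibitor, and your pseudovirus needs that enzyme to produce a luciferase signal, whichever envelope gets it into the cell.

Although 0.1% sounds negligible, 100 μg/mL of blend contains 100 ng/mL of dapivirine. At about 329 g/mol, that is roughly 300 nM, or 150 nM after mixing with virus. Even your lowest dose gives about 5 nM. Dapivirine inhibits ordinary HIV-1 at around 1 nM, and here it stays on the cells throughout reverse transcription. Serum binding or further dilution in the well could weaken it somewhat, but the drug alone should still give over 90% inhibition at the top dose, with signal returning as it is diluted and the cells remaining healthy.

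Your result would therefore show that the blend inhibits the reporter virus, but it would not tell you whether influenza entry is blocked. The viability plate only addresses toxicity, and CL-385319 only confirms that the assay can detect an entry inhibitor.

Test the peptide without dapivirine, alongside a matched dapivirine and trehalose series without peptide. Run both against VSV-G pseudovirus on the same backbone as well. Dapivirine should suppress both viruses. If the peptide alone suppresses H5N1 pseudovirus while sparing VSV-G, you would have good evidence of a selective effect on influenza entry.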